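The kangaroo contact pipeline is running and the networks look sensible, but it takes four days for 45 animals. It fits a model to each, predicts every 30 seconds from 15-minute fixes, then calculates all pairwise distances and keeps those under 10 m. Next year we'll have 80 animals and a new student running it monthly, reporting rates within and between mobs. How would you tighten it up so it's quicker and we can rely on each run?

I'd drop the 30-second predictions from the monthly run and calculate rates from simultaneous 15-minute fixes. That should run in minutes and be more defensible. Interpolation can recover brief encounters between mobs, along with some false ones, but it can also lower rates within mobs, probably because smoothing each track separately shifts companions apart.

1. Clean the fixes and match them within about a minute. In R, spatsoc handles time grouping and distances.
2. Divide each pair's fixes within 10 m by the fixes they share, and report both counts. Repeat at 5 and 20 m to check sensitivity.
3. Compare one month's proportions with the old pipeline pair by pair, separately within and between mobs, since gains can hide losses. If you switch, reprocess earlier months too.
4. Give the student one command and one settings file, using targets for caching and renv to fix package versions.
5. Have every run check a small dataset with known answers, stop on duplicate records or unknown IDs, and report fix success and stationary collars.

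If you need the models for rare links or other purposes, time each stage first. Going to 80 animals means 1.8 times the fitting but 3.2 times the pairs. Fit in parallel, starting from last month's parameters, and use a spatial neighbour search on daily chunks. Report raw rates alongside the modelled ones.

If brief encounters between mobs are the real target, as in disease work, add proximity loggers or bursts of fast fixes on a subset next year.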